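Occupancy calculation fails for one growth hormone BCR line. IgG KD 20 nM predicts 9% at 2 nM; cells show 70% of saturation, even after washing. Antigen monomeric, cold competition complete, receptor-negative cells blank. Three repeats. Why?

My best bet is that 20 nM doesn't describe this receptor on cells. An antibody can bind even monomeric antigen much more tightly as a BCR than its soluble KD predicts. Why, and how often, is unclear, so check by measuring titration and dissociation on this line, and predict occupancy from those. Your occupancy implies an apparent KD near 0.9 nM, and a typical 20 nM monovalent complex would dissociate within minutes during washing.

Assay conditions could also contribute. If you stain on ice but measured the IgG at 25 or 37°C, slower dissociation could explain much of the gap. Immobilizing or labeling the hormone can also change its affinity. Remeasure with captured IgG and your actual probe in solution, matching buffer and temperature.

Next is avidity introduced during detection. Streptavidin or a secondary antibody can bridge monomeric hormone, as can aggregates formed during labeling. Use directly labeled hormone, freshly purified by size exclusion.

Finally, a line with dense BCR can recapture dissociating antigen. Washing then strips saturated cells until enough receptors are free for rebinding, lowering your plateau and inflating apparent occupancy. An unwashed titration avoids this.

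To separate these, titrate directly labeled monomer from 0.05 to 500 nM without washing, on ice and at the KD measurement temperature, using lightly fixed cells to prevent uptake. Then follow dissociation with and without 1 µM unlabeled hormone. Tighter binding on ice implicates temperature, weaker binding with direct detection supports avidity, and faster loss with competitor suggests rebinding.

If the discrepancy survives, sequence the line's variable regions to confirm that they match the IgG, and trust the cell measurements.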